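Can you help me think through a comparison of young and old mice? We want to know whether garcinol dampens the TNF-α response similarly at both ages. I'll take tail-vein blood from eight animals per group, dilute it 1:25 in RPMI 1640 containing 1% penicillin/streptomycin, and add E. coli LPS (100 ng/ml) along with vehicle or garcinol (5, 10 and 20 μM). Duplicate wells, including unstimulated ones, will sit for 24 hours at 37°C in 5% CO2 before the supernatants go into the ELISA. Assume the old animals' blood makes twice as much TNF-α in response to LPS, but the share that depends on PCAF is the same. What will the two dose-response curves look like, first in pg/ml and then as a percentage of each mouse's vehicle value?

The detail that stands out is the 1:25 dilution into medium without added serum, which leaves each well with only about 2% of the mouse's own plasma. Plasma supplies LPS-binding protein, which helps cells detect LPS, and albumin, which binds lipophilic compounds such as garcinol. Could age differences in plasma distort the comparison? At 100 ng/ml, LPS is a strong stimulus, and the remaining plasma should support a response at either age. Low protein will leave more garcinol free than in medium with 10% serum, but both groups share that condition. Separating their curves would take a substantial age difference in binding, and albumin differences between healthy young and old mice are small beside your twofold dose steps. The dilution should not change the comparison.

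In pg/ml, both curves should fall as garcinol rises, with the old curve starting twice as high and remaining about twice as high at every dose. Its absolute drop will be twice as large, so it will look steeper. For illustration only, if young blood gave 400 pg/ml with vehicle and 320, 240 and 160 at 5, 10 and 20 μM, old blood would give 800, 640, 480 and 320.

As a percentage of each mouse's vehicle value, the curves should overlap within animal-to-animal scatter. Both sets of illustrative numbers become 100, 80, 60 and 40%. To the extent that garcinol acts through PCAF, it removes the same fraction of the same share at both ages, so the factor of two cancels and the half-maximal concentration is unchanged.

Average the duplicates, subtract each animal's unstimulated value and normalise within that mouse, keeping eight as your sample size per age. An age-by-dose interaction in raw pg/ml would simply reflect the higher starting point. The old blood makes more TNF-α, and garcinol dampens it by the same proportion.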